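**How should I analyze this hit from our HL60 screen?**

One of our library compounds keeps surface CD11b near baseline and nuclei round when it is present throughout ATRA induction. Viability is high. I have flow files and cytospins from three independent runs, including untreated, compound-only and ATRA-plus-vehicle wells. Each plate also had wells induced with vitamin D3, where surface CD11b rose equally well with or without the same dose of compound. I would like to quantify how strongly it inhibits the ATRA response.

**Best answer:** The standard approach is to read differentiation from surface CD11b, and its weakness is that the protein must travel to the membrane before you can stain it. That matters with compounds that could disrupt vesicle trafficking. Under the prenylation inhibitor L-778,123, for instance, HL60 cells stay dim and unlobulated while their granulocytic program runs. Such cases need an mRNA panel, backed by a washout at 24 hours.

Your vitamin D3 wells remove that concern. The same cells, in the same dose of compound, put a normal amount of CD11b on their surface. Delivery works, so you can use the ordinary analysis.

1. Exclude debris, doublets and dead cells, applying the same gating strategy to every sample.
2. Set the CD11b-positive boundary with your negative staining control. Look at the compound-only wells for any shift in background.
3. Record the percentage of positive cells and the median fluorescence in each well, and average technical replicates within each run.
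4. Calculate the control response as ATRA plus vehicle minus untreated. Calculate the treated response as ATRA plus compound minus compound alone.
5. For each run, calculate percent inhibition as 100 × (1 − treated response / control response). Do this separately for percentage positive and median fluorescence.
6. Plot the three independent values with their mean and spread. The run is your unit of replication, however many cells you acquired.
7. Code the cytospins so that you cannot tell the treatments apart, and score nuclei as round, indented or segmented. Present those counts beside the flow results.

If the reduction holds across runs, report that the compound inhibits ATRA-induced granulocytic differentiation at this concentration, with the round nuclei as supporting evidence. Include viability and the vitamin D3 result in the figure so that readers can see that the cells were alive and able to display the marker. To estimate potency, repeat the same flow assay over a dilution series.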